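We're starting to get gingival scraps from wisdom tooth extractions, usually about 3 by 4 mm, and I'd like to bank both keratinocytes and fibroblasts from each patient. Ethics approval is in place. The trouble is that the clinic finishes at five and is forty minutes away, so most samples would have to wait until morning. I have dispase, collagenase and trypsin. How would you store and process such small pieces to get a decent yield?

Overnight storage is fine. Give the clinic tubes containing 10 mL of cold DMEM with double-strength penicillin and streptomycin plus 2.5 µg/mL amphotericin B. Have them drop the tissue straight in and keep it at 4 °C.

Next morning, dip it briefly in povidone-iodine, rinse three times in PBS, and incubate it whole in dispase at about 2.4 U/mL for 1 to 2 hours at 37 °C. If a sample arrives that evening, use dispase overnight at 4 °C instead. Peel off the epithelium, trypsinise it for 5 to 10 minutes, neutralise and spin. Seed everything into one collagen-coated well of a 12-well or 24-well plate in keratinocyte medium, since sparse cultures often stall. Adding 10 µM Y-27632 helps considerably, but withdraw it before experiments.

For fibroblasts, cut the connective tissue into 1 mm pieces, let them stick for 15 to 20 minutes, then gently add DMEM with 10 to 20% FBS. Expect outgrowth in one to two weeks. Collagenase is faster, but explants are more dependable at this size.

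Passage keratinocytes at 70% confluence and freeze both types by passage two or three, after mycoplasma testing. If keratinocytes keep failing, switch to 3T3 feeders. Ask the surgeons for scalpel-cut tissue with visible epithelium, because cautery and follicle scraps yield poorly.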